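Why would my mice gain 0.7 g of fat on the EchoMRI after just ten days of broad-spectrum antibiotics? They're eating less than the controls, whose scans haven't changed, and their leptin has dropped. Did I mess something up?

You probably did nothing wrong. My best bet is that the scanner is counting caecal contents as fat. Broad-spectrum antibiotics can enlarge the caecum severalfold within days. The EchoMRI is calibrated to distinguish normal tissues and can misread the similarly enlarged caecum of germ-free mice, although this is less certain after antibiotics. Lower intake and lower leptin both suggest fat loss, while stable controls argue against instrument drift.

The most direct check uses three or four mice per group. Scan each alive, then cull, tie off and remove the caecum without taking mesenteric fat, and weigh it. Have a second person, blind to group and caecal size, dissect and weigh the gonadal and inguinal pads. If treated mice scan fatter but their pads are similar to or lighter than the controls', that points to an artefact. Don't rely on rescanning without the caecum, because death and dissection can themselves raise the fat reading.

If you cannot spare animals yet, look through the existing exports for a shift in free or total water, if recorded. That would support altered gut contents, although it wouldn't prove the case. Also confirm that both groups were scanned with the same holder and settings. Real fat gain is much less likely, and I would believe it only if the pads were heavier too.

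Meanwhile, check that they are drinking if the antibiotics are in the water. Mice often avoid these mixtures, especially with metronidazole, and a heavy caecum can hide substantial weight loss. Weigh the bottles and check hydration and body condition daily. If drinking is poor, talk to your vet about gavage or dropping any metronidazole.

For this experiment and the next, make pad weights your main measure, with leptin as support and carcass lipid extraction if you need total fat. Report body weight with and without the caecum, but don't subtract caecal weight from scanned fat, because the fraction counted that way is unknown and may vary between mice.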